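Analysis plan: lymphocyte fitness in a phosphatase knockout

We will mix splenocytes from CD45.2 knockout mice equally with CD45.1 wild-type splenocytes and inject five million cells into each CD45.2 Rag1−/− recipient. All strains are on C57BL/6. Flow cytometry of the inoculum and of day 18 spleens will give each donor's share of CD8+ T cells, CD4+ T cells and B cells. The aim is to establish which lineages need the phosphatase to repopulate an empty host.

Every experiment will include recipients given CD45.2 wild-type littermate cells with the same CD45.1 competitors, matched for hosts, sex, dose and harvest day. The input ratio is an inadequate reference because wild-type CD45.1 CD8+ cells can finish two- to tenfold ahead in these hosts while CD4+ and B cells stay even. Evidence for this bias is limited and its size varies, so our own controls will set the baseline and group sizes.

For each recipient and lineage, we will calculate L = log2[(CD45.2/CD45.1 at harvest)/(CD45.2/CD45.1 at input)]. The gene effect will be mean knockout L minus mean control L, assuming that marker and gene effects multiply. Its confidence interval will come from a model with experiment as a block.

A CD8+ skew from any run lacking controls will be reported as confounded with congenic background. Balanced lineages will be described as showing no detectable effect in this assay. We will confirm any effect by swapping markers, and measure absolute numbers, division and death before claiming altered expansion.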